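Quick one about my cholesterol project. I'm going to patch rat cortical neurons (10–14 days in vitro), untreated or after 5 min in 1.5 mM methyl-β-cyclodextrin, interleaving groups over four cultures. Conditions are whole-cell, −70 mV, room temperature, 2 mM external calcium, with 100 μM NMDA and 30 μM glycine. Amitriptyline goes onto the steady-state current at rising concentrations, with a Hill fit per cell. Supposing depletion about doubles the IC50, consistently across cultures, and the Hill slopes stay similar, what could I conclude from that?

An IC50 depends on both the free drug concentration and the states that the receptor occupies. Cyclodextrin can bind amitriptyline, so carryover could mimic reduced potency without changing the slope. Halving the free drug would, however, require roughly tens to hundreds of micromolar cyclodextrin to remain. That is unlikely after washing and continuous perfusion.

Gating matters more for interpretation. Amitriptyline blocks open NMDA channels, and its inhibition in 2 mM calcium can also involve calcium-dependent desensitization. Cholesterol depletion can lower open probability and increase desensitization, leaving a steady-state current with different drug sensitivity. This could readily produce a twofold shift with an unchanged binding site, and similar Hill slopes would not exclude it. It would nonetheless be a real change in potency.

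The supported conclusion is that cyclodextrin pretreatment, most likely through cholesterol removal, roughly halves amitriptyline's apparent potency against steady-state NMDA current under these conditions. The result does not establish weaker binding or a direct cholesterol–drug interaction. Cholesterol-loaded cyclodextrin or repletion would confirm the role of cholesterol. Comparing steady-state-to-peak ratios, then repeating the curves in nominally calcium-free solution with intracellular BAPTA, would test the mechanism: loss of the shift would implicate calcium-dependent desensitization, whereas persistence would suggest altered channel block or calcium-independent gating.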